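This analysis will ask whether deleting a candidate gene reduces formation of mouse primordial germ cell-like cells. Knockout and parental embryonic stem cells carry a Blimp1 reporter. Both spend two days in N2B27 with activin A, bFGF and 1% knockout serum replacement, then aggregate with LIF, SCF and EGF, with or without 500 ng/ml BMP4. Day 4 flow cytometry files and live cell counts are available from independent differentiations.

Choice of control. BMP4-free aggregates are unsuitable as negatives when preinduction has already supplied BMP4 and a WNT agonist. Some lines then induce best with no further BMP4, and gating against those aggregates would remove real positives. Our first stage uses activin A and bFGF, so added BMP4 first reaches the cells at aggregation. We will therefore use 500 ng/ml as the induction condition and BMP4-free aggregates as the negative control.

Gating. We will select live single cells, set the reporter threshold on the BMP4-free samples, and check that background is similar between genotypes. One threshold will apply throughout each run.

Outcomes. We will report the positive percentage and the yield, calculated as positive fraction multiplied by live cells per aggregate. Both are needed because the deletion might also change growth or survival.

Comparison. We will calculate the knockout minus parental difference within each differentiation and report its mean and confidence interval. Wells within a run will be averaged. Expression of Prdm14, Tfap2c and Nanos3 in sorted cells will be used to check identity.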